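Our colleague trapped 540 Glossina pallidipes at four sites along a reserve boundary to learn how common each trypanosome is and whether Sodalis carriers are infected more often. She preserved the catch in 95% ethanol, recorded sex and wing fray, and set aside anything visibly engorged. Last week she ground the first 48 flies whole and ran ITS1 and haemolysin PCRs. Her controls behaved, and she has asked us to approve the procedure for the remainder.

Switch to extracting the head and proboscis, cut off with a fresh blade, and store each body separately. PCR cannot distinguish an infection from parasites being digested. Their DNA reportedly clears from heads in a day, yet persists in abdomens for as long as eight. Since tsetse feed about every three days, discarding engorged flies does not remove it. If one meal in twenty contained parasites, residue alone could make up to 0.05 × 8 / 3, or about 13%, of abdomens positive, against about 2% of heads.

She need not give up any target. Head DNA reveals Sodalis, T. vivax, T. congolense and even T. brucei, which can appear in several percent of heads although dissected glands are rarely infected.

She should report the first 48 separately. For the rest, she should fit a logistic regression for each trypanosome on Sodalis, sex, age and site. Head positivity only approximates infection, since it overlooks parasites confined to the midgut and may reflect the last day's meal. The clearance evidence is thin, so testing some matching abdomens would be worthwhile.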